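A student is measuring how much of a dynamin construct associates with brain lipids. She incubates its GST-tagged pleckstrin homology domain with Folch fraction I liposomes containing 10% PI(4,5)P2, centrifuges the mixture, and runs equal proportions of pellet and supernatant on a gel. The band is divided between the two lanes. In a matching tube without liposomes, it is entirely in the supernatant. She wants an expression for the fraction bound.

Begin with the routes into the pellet. Protein can be membrane-bound (B), assembled into sedimenting particles of its own (A), or soluble (U). If the vesicles pellet completely and staining is linear, the band intensities are P = B + A and S = U. It follows that

P/(P + S) = (B + A)/(B + A + U).

This equals the bound fraction only when A is negligible. That condition fails for the dynamin relative GBP1 when it is farnesylated and activated with GDP and aluminium fluoride. Beside Folch vesicles, even with added PI(4,5)P2 or phosphatidylserine, it mainly makes free discs and stacks, whereas brain polar lipid extract or Folch with 25% cholesterol supports binding. Laboratories do not all agree on that preference, so anyone using GBP1 should test it by FRET and imaging.

Here, the protein stays soluble when spun without liposomes, so A can be taken as zero. The usual expression therefore applies:

Fraction bound = P/(P + S).

She should subtract the gel background from each band and calculate that ratio directly.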